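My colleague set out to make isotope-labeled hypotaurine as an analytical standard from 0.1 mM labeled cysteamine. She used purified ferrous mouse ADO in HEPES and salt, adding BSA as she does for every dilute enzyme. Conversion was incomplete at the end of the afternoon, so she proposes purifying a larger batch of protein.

She should change the medium first. Remove the BSA, which inhibits ADO, and include 55% glycerol by volume. With substrate this dilute, that should give about seven times the plain-buffer rate, probably by promoting bidentate cysteamine binding at the iron. A customary 5% would barely help, while sucrose or PEG-200 would slow things down. Because supporting evidence is sparse, she should pilot 0, 40 and 55% with gentle aeration, measuring product against glycerol-matched standards. She can then specify the winning percentage for every batch.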